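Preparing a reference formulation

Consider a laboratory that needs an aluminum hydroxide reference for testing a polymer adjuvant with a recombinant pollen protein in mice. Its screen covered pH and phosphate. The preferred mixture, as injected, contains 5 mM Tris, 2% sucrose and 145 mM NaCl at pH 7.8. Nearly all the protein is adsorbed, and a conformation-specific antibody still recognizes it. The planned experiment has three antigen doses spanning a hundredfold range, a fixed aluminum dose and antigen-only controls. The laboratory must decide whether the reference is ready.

A reference chosen for high adsorption can mislead when its buffer contains very little salt. Dilute Tris with sugar has an ionic strength of only a few millimolar, and aluminum hydroxide in such a medium may hold antigen well while eliciting a weak response. A competing adjuvant then appears better than it is, although the direct evidence for this effect is limited to one antigen in mice.

The composition at injection settles the matter here. In the expression I = ½Σcz², c is the concentration of each ion and z is its charge. Sodium chloride contributes ½(145 + 145) = 145 mM, and Tris adds about 3 mM. The mixture is already near physiological ionic strength, and both adsorption and epitope integrity were established in it.

The laboratory should therefore proceed with its preferred formulation, without a further buffer screen or extra animal groups. Each batch should receive the same mixing and holding times, be checked for consistent settling and be resuspended before dosing. Antibody responses are then compared across doses after every immunization, with the antigen-only controls showing what each adjuvant adds.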